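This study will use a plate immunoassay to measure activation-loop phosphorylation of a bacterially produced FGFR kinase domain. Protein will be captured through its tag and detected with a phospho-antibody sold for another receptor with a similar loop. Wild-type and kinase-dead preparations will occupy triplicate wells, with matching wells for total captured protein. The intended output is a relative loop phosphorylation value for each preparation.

The customary analysis treats everything above the kinase-dead wells as loop signal. That difference can include any autophosphorylated tyrosine the antibody binds, because the dead enzyme has none of them. Tight triplicates, a similar epitope and earlier publications cannot distinguish these sources.

Each plate will therefore include a construct with the targeted loop tyrosines changed to phenylalanine, grown and purified alongside the others. Parallel wells will receive a general phosphotyrosine antibody. For each phospho-antibody, we will calculate (sample signal − kinase-dead signal) / total protein signal at matched loading, omitting preparations whose total signal approaches the blank.

The readout will be called loop phosphorylation only if the loop mutant falls to background while retaining phosphotyrosine elsewhere. If both signals vanish, the mutant may simply be inactive, and the test is inconclusive. If the candidate antibody still binds, we will report tyrosine autophosphorylation without a position. We will not subtract the loop mutant to estimate occupancy, since the substitutions may change activity. Unresolved assignments will go to tandem mass spectrometry.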